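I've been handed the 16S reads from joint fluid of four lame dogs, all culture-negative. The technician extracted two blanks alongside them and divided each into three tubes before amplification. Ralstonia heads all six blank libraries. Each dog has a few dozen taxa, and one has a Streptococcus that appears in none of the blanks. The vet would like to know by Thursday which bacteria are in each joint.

That Streptococcus is tempting, but what does its absence from the blanks buy me? Very little. A reagent contaminant at a copy or less per reaction lands in some tubes and skips others, and oral streptococci are perfectly ordinary contaminants.

Ralstonia is more useful, because it dominated every separately amplified blank. After dropping clusters under 50 reads, I'll collect the top five contaminants from each blank and find which is largest in each dog. Its share of that dog's reads is my C.

Suppose C were 10%. I would accept the Streptococcus above 10%, call it likely between 2% and 10%, and leave it out below 2%, which is 0.2 × C. That middle category is open only to taxa missing from all blanks. The factor is a starting value that I should check against our split controls.

If a joint shows no dominant contaminant, I need qPCR. A substantial load lets me accept its taxa. A low one means repeating the PCR and keeping only recurring taxa unexplained by controls. None of this excludes skin carried in on the needle.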